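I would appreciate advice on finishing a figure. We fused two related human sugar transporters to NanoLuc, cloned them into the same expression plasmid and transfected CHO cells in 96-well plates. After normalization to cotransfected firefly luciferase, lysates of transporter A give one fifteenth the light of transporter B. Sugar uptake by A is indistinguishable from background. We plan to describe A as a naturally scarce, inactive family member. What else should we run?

Writing that now could blame the transporter for a limitation of its construct, and then mistake too little protein for a lack of function. Using one plasmid does not cancel its influence, because it may restrict one coding sequence far more than another. Even a large gap can close in a different backbone, and neither firefly normalization nor extra wells would warn you.

1. Make the decisive constructs first. Inspect your available vectors between promoter and start codon, and select one whose 5′ untranslated region differs from the current one. Move both fusions into it with their tags and Kozak sequences intact.

2. Put all four constructs on the same plates, with at least two independent plasmid preparations each, and repeat on separate days. Dilute the lysates serially to verify that high and low readings are proportional to input.

3. Subtract blanks and normalize to the amount of lysate. For each vector, compute R = A signal / B signal. Compare R across days, or fit log signal against transporter, vector and their interaction, with day as a block. The interaction tests whether the vector affects them unequally.

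4. If R differs, report vector-dependent expression. If it approaches one, abandon the claim that A inherently expresses poorly. A persistent gap makes an intrinsic cause more credible and warrants mRNA and turnover assays. Neither outcome establishes natural abundance in tissue.

5. Repeat uptake at matched measured protein levels, even if that takes a different vector for each transporter. Subtract uptake by control cells and include a transport-dead mutant that expresses normally. A may show activity once there is enough of it, yet still be much less active than B.

The evidence behind this precaution is narrow, and its mechanism and frequency are unsettled. If you cannot test it yourself, name the plasmid and cells, and state that A's lower level may depend on the construct.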